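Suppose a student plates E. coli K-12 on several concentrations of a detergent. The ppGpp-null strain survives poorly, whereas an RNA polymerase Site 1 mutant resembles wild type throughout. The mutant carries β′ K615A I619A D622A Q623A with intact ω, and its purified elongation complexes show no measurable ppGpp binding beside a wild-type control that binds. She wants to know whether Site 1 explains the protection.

1. What must she check first?

She must confirm that the mutant's elongation complexes have lost binding. They have, and the substitutions remove guanine recognition.

2. When would a mild phenotype mislead her?

It could mislead with β′ R362A R417A K615A ωΔ2–5, which spares most of the guanine pocket and understates Site 1's role in DNA damage survival. Her allele nearly matches the null's DNA damage sensitivity.

3. What should she conclude?

The ordinary reading holds. Site 1 is largely dispensable under these detergent conditions, so she can investigate other targets.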